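A microscopist would naturally assume that iodixanol, added to match a collagen gel's refractive index to that of cells, changes only the optics. Yet well below the matching concentration, it stops collagen forming fibrils, and the mixture stays liquid. Anything added in bulk may act on the process itself.

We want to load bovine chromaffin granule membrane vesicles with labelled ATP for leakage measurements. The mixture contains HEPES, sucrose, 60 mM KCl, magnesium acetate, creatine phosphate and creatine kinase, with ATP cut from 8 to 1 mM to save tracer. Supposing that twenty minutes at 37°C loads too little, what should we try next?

Here too, a plentiful ingredient goes unquestioned, and abundance can make weak interactions decisive. Chloride corresponds to iodixanol and loading to gelling, so sound vesicles could be discarded as inactive.

Unlike iodixanol, however, a little chloride helps. Uptake has a chloride optimum that rises with ATP, for unknown reasons, and at 1 mM ATP it nearly vanishes above 50 mM chloride. Most of the membrane potential survives, so boosting it with nigericin will not rescue loading.

Lower KCl to 5 mM and make up the difference with potassium acetate. Keep sulfate, phosphate and phosphoenolpyruvate out, since all inhibit uptake. Whenever ATP changes again, titrate chloride from 0 to 100 mM against bafilomycin blanks, and load at the new peak.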